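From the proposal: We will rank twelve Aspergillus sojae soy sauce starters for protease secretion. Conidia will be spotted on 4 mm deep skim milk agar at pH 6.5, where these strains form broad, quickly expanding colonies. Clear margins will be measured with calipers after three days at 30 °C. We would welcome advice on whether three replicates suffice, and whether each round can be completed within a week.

Review: Both answers depend on what the margin represents. It is measured outward from a boundary that is itself moving. When a source expands about as fast as its effect travels, it conceals that effect, and only the lead of one front over the other can be seen.

Here the mycelium may be advancing across agar that its protease has just cleared. This happens in the closely related A. oryzae, so I suspect it in your starters. The quickest spreaders would be ranked too low, and you could discard a good one. Extra replicates would only make the wrong ranking more precise, while an earlier reading might come before much enzyme has built up.

Please budget for a stage in which growth stops and digestion continues. For A. oryzae, three days at 30 °C followed by seven at 4 °C does this: the colony halts, and enzyme already released slowly clears the agar beyond it. Pilot that schedule with about 1,000 conidia per spot, marking the edges before chilling and protecting the plates from drying. Colonies should stay at their marks, a known producer should clear past its edge, and uninoculated agar should remain opaque. If so, set the replicate number from the scatter in those final halo widths, and allow ten days per round for every strain.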